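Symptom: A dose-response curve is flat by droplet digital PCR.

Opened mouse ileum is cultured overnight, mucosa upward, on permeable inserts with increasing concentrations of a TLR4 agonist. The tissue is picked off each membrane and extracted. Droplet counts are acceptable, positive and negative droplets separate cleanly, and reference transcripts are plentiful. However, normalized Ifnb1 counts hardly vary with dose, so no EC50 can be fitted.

Possible cause: The responding cells were left in the insert. Villi separate during long incubations and sometimes account for all detectable induction. Digital PCR cannot count transcripts that never reached the extraction, and the residual wall keeps reference counts looking healthy.

Remedy: Repeat with two RNA samples per insert. On ice, draw off the upper fluid through a wide-bore tip and combine it with cold PBS rinses of the membrane and tissue. Sediment the villi, taking 500 × g for five minutes at 4 °C as an untested starting point, and verify their recovery by microscopy. Lyse them at once. Process the tissue independently, then divide each fraction's target-to-reference ratio by that of its vehicle control.

Do not merge the lysates. If villi contribute a share w of baseline target transcripts and respond F-fold, the mixture changes by about 1 + w(F − 1). A hypothetical sevenfold rise with w = 0.05 becomes 1.3-fold.

Keep mouse and Peyer's patch status constant within each dose series, as villi from patch-bearing pieces may be more responsive. If neither fraction responds, check agonist activity and earlier times.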